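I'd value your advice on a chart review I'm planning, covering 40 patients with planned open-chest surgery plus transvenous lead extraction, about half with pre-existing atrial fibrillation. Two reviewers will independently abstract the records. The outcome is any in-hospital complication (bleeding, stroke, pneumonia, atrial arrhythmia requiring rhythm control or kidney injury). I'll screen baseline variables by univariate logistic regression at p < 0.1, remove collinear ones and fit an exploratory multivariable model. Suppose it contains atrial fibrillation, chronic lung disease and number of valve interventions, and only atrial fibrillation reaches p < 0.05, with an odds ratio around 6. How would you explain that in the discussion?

The tempting explanation is that atrial fibrillation marks a sicker heart and a frailer patient. But your outcome includes atrial arrhythmia requiring rhythm control, and patients who had atrial fibrillation before surgery are especially likely to have it afterwards. The predictor could partly be predicting its own recurrence.

Could that produce an odds ratio as large as 6? Suppose, purely for illustration, that 6 of 20 patients in each group have bleeding, stroke, pneumonia or kidney injury. If arrhythmia alone adds nine more patients in the atrial fibrillation group and one in the other, you have 15 of 20 against 7 of 20. That gives an odds ratio of about 5.6 with no difference in any other complication. Atrial arrhythmia is common after open-chest surgery, so this is quite plausible. Requiring rhythm control may exclude some permanent atrial fibrillation, but recurrences treated with amiodarone or cardioversion still count.

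Adjusting for lung disease and valve interventions won't remove the overlap, and neither will two reviewers applying the same definition. I'd tabulate each complication by baseline rhythm, then repeat the analysis with atrial arrhythmia removed from the composite. New-onset arrhythmia can be reported separately among patients without a prior history. If the association stays large, broader vulnerability or perioperative anticoagulation becomes worth discussing. If it falls towards 1, recurrence was probably driving it. With 40 patients the intervals will be wide, so watch the estimate more than the p-value, and don't treat the other two variables as ruled out.

In the discussion, I'd say that pre-existing atrial fibrillation was associated with a composite that included treated atrial arrhythmia, and that recurrence may explain much or all of that association. I wouldn't call it an independent predictor of complications generally unless the reanalysis supports that.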